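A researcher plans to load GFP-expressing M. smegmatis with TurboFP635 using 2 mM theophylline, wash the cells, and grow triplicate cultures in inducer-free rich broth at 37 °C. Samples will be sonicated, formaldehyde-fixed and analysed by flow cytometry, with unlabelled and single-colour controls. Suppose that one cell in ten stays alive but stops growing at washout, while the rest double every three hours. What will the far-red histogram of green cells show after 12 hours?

If this histogram misled me despite good controls, I would first suspect that TurboFP635 had decayed, making arrested cells resemble dividers. To merge the populations, though, it would need to lose most of a sixteenfold difference selectively in the arrested cells. Uniform decay would shift both peaks together, and this stable protein should lose little over 12 hours anyway.

I would also consider clumps surviving sonication, since several dim cells together can mimic a brighter one. Matching an undivided cell would take about sixteen, which scatter and GFP intensity should readily expose. Smaller clumps would mainly add a shoulder.

That leaves the arithmetic. Twelve hours allows four doublings, so from 100 starting cells, 90 become 1,440 while the ten arrested cells remain ten. The arrested share is therefore 10 in 1,450.

I expect a dominant peak, containing about 99.3% of green cells, at roughly one-sixteenth of the starting far-red intensity above background. A small, separate population of about 0.7% will remain near the starting intensity, about 1.2 log units brighter. It has been outgrown, so it will no longer make up a tenth of the events. Collecting 100,000 green singlets would put roughly 700 in that bright gate.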